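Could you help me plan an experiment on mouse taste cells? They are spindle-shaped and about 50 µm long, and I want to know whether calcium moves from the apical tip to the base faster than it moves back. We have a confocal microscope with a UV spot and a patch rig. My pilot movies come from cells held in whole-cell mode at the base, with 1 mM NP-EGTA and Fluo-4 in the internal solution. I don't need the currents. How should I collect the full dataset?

Load the cage and dye as membrane-permeant AM esters, and collect your dataset from cells that you never patch. NP-EGTA binds calcium, and your basal pipette continually replaces it while draining the cell's own buffers. The likely result is a sink that weakens signals heading for the base. Spread can appear severalfold slower, with a directional preference the cell never had. Avoiding that is worth giving up known concentrations.

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Immediately before loading, dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to reduce dye extrusion.
3. Incubate for 40 minutes at 37°C, wash three times with L-15, and image straight away at room temperature.
4. Aim a spot about 5 µm across at one end. Begin around 5 ms, extending the flash only until the opposite end responds measurably. Collect both apical and basal flashes, using confocal sectioning to exclude loaded neighbors.
5. Convert each pixel to (F − F₀)/F₀, where F₀ is its mean before the flash. Map this over axial position and time, then estimate speed as the slope of distance against half-rise time.

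Because you won't know the internal concentrations, compare directions within a batch and between responses of similar size. Weaken the flash if larger responses have longer plateaus, since the dye may be saturating. Also watch the spatial peak. Diffusion should leave it at the spot, whereas a later peak elsewhere suggests store release.

This recipe comes from young rodent cochlear explants, so isolated adult taste cells may need gentler loading, and esters still add some buffering. The sink explanation is an inference from limited evidence. Check your pilot movies against the intact cells, and trust an asymmetry only if it appears in the latter.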